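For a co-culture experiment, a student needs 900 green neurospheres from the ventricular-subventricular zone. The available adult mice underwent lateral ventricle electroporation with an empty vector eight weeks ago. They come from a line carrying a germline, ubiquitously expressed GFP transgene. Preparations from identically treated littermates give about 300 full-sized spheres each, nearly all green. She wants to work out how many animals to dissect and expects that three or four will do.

A sphere carries a heritable label whenever its founding cell does. If each mouse yields S full-sized spheres and a fraction p of their founders is labeled, then M mice yield M × p × S labeled spheres. To obtain D labeled spheres, one therefore needs M = D/(p × S) mice.

This calculation goes wrong when the label depends on a plasmid electroporated from the adult ventricle and p is guessed from transfection efficiency. Such plasmids mostly enter the ependymal layer and essentially miss sphere founders, so the true p is near zero even after eight weeks. That situation calls for tamoxifen-induced GFAP-CreERT2 labeling.

Here GFP is inherited through the germline. The founders carry it regardless of which cells took up the empty vector, so the delivery route has no bearing on p. The littermate cultures also supply both quantities directly, with S near 300 and p near 1.

Substitution gives M = 900/(1 × 300), or three mice. The student can proceed as she intended, using a fourth to cover variation in yield.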